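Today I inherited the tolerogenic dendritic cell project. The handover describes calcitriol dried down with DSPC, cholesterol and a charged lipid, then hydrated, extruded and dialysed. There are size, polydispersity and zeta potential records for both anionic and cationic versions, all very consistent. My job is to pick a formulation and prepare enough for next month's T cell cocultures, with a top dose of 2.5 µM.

The choice that matters most is the main lipid. With either charge, cholesterol-containing DSPC vesicles hold on to roughly 2% of the calcitriol. Unsaturated DOPC raises that to roughly 60% while barely changing size or zeta potential, so those tidy records cannot vouch for drug content. Nothing here requires a stiff membrane, so I will use DOPC.

For planning, micromolar concentration equals 2.4 times the micrograms added times the retained fraction, divided by the final millilitres. Starting with 250 µg and finishing at 2 mL, I should get around 180 µM. DSPC would give around 6 µM, and my top dose would fill about 40% of the well.

Those fractions are provisional and may not fit our exact recipe. I will assay drug and lipid by reversed-phase HPLC before extrusion and after dialysis, calculating each recovery as 100 × after / before with a volume correction. Comparing them separates poor loading from vesicle loss. The measured drug content will set my doses, with free drug and lipid-matched blanks as controls.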